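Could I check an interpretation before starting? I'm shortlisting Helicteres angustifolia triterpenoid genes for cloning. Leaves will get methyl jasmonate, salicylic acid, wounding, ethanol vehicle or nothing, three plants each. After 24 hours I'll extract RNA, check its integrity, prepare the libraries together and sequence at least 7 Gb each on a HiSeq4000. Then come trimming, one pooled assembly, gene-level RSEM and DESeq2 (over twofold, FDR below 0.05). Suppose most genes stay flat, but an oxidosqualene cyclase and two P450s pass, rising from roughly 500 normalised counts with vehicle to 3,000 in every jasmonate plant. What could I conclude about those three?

The first thing I would ask is whether this workflow transfers to your leaves. Routine RNA-seq relies on clean RNA and a reference that distinguishes related genes. Helicteres belongs to a mucilage-rich family, and polysaccharides or phenolics can impair library preparation even when the RNA is intact, so check purity too. However, carryover would mainly reduce yield or complexity across a library. To explain your result, it would have to favour these three transcripts sixfold in every jasmonate plant while leaving most genes flat. With libraries prepared together, that is very unlikely, and the flat background also supports DESeq2's normalisation.

The reference deserves more thought because cyclases and P450s occur in families, and a de novo assembly can merge close paralogues or split one gene into fragments. Your pooled assembly gives every sample the same reference, though, and gene-level RSEM absorbs most ambiguity between isoforms. A fixed assignment bias would largely cancel in the comparison. Gaining about 2,500 counts through misassignment would require a very similar transcript to have risen, so the realistic uncertainty is which copy responded. That affects primer design much more than the evidence for induction.

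You could conclude that these three transcripts are about sixfold more abundant in leaves 24 hours after methyl jasmonate than after vehicle, and that they are good candidates for cloning. Their shared response does not yet establish that they act in one pathway or that the P450s oxidise triterpenes, since jasmonate induces several branches of specialised metabolism. Go ahead as planned, check family placement and read coverage across each open reading frame, and amplify the full-length sequences from jasmonate-treated cDNA. Expressing the cyclase alone and with each P450 in yeast or Nicotiana benthamiana would then test what they make.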